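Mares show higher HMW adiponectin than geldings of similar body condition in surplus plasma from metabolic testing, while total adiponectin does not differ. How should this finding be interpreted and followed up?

Treat it as provisional until you know when each sample was drawn. Surplus plasma from metabolic testing often mixes resting samples with those taken after oral sugar or insulin. An in-feed glucose test raises HMW adiponectin within two hours with little change in total, and mares tend to rise more than geldings. An apparent sex difference could therefore arise if more mares contributed post-challenge tubes, or even if every tube was drawn at two hours. Whether syrup tests do the same is unknown.

Start with the submission records. Recover the test type, time point, feeding status and tube type, then repeat the comparison using only resting samples. Adjust for breed, bodyweight, age, season, insulin status, PPID and medication where numbers allow, and check that the sexes were spread across plates and yards. Mares and geldings may be tested for different reasons, which matching on body condition will not fix. Where paired baseline and post-challenge samples survive, run them side by side. A gap confined to the later samples suggests a different response to the challenge, while one that vanishes when time points are matched suggests sampling bias.

If the difference persists at rest, a real effect on multimer distribution is plausible. Women have more HMW adiponectin than men, but that is attributed partly to suppression by testosterone, which is a poor explanation in geldings. Ovarian status, pregnancy and fat distribution would be better leads. Higher HMW alone does not show that mares are more insulin sensitive or at lower risk of laminitis.

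To confirm it, collect morning samples before any concentrate or challenge from mares and geldings matched for yard, breed, age and condition, all in one season. About 25 per sex gives 80% power for a difference of 0.8 standard deviations, and about 65 are needed for 0.5. Measure insulin and the mares' progesterone alongside, and report HMW, total and their ratio. A non-reducing western blot on a subset provides an independent check of the ELISA.

If timing cannot be recovered and resampling is impossible, report the association as exploratory and state that feeding status was unknown.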